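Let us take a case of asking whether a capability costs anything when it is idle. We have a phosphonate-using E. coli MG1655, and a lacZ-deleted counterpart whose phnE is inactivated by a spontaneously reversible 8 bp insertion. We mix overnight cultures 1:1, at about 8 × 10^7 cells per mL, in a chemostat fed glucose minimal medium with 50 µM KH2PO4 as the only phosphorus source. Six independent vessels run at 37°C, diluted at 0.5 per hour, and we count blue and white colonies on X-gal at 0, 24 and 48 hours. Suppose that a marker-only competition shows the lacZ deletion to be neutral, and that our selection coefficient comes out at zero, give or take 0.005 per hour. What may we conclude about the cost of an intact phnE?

The obvious reading is that an intact phnE costs nothing we can detect when there is no phosphonate to use. Reversion could undo this if it turned our white competitors into phosphonate users, leaving us comparing like with like. But revertants would have to make up a large share of that population. Slippage affects only a small minority of cells, and with no phosphonate in the feed, nothing favours them over our roughly 35 generations.

We might also ask whether the gene is simply switched off, so that any cost stays hidden. However, 50 µM phosphate supports only roughly 10^8 cells per mL, about the density we start with, so the vessels should be phosphate-limited and the phn operon induced. Both strains carry the rest of that operon, so we are testing phnE itself, as intended.

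With the marker neutral, the obvious reading holds. Under these conditions, an intact phnE has no detectable cost, and any cost is no more than about 0.005 per hour, or 1% of the growth rate.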